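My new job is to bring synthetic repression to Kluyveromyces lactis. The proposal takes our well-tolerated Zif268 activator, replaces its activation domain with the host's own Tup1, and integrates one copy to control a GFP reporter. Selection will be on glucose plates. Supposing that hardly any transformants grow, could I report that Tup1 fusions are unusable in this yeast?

That would blame the cargo while assuming that the carrier is innocent, because it was harmless with a different cargo. But a carrier with a short recognition sequence stops at many unintended places, and the damage depends on what it does there. Shutting off one vital gene could be enough.

Here the carrier reads nine bases, which gives dozens of chance matches in a genome of about 11 million. Poor growth might therefore reflect where Zif268 takes Tup1, and I'd be discarding a good repression domain.

In S. cerevisiae, Zif268 works in activators, yet its fusions to Tup1 or the Sin3 C-terminus can prevent pickable colonies even at moderate expression, probably through stray silencing. On TetR, with its 19-base operator, both domains allow normal growth. For K. lactis this is only a suspicion, so I'll build TetR–Tup1 with a nuclear localisation signal, add four tet operators to the reporter, and transform both fusions beside an empty vector. If the TetR strain grows and represses while the Zif268 strain stalls, Tup1 is usable, and I'll continue with TetR.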